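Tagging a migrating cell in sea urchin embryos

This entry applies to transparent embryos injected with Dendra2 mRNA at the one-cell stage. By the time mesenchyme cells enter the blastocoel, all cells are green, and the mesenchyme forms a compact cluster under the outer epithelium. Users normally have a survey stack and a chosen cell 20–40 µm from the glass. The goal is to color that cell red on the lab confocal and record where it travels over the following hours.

The usual approach is a 405 nm pulse, but this also reddens cells lying above and below the chosen one. Use primed conversion, which runs on our confocal as it stands.

1. Fit the NA 1.30 objective and keep the cell near the glass. These largely set the axial extent of conversion, around 4–8 µm within 50 µm of the coverslip.
2. Meter 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample. A little blue primes the protein, and strong red finishes the conversion.
3. Enable both lines at once, because the primed state survives only milliseconds.
4. Scan a 4–5 µm circle inside the cell at about 2 µs per pixel for several seconds to a minute. Longer dwell times thicken the mark.
5. View with 559 nm and extend the scanning if needed. Extra blue power causes bleaching.
6. Examine side views and watch subsequent development. The confinement figures come from gels, so selectivity and health need confirming in these embryos.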